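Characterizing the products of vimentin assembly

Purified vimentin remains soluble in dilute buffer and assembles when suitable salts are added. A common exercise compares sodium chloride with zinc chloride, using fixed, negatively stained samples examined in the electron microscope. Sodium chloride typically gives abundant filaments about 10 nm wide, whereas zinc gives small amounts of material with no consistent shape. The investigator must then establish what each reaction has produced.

The two products require different preparations. Negative staining suits individual filaments, but it can miss the much larger bundles induced by zinc. Loss during grid preparation is the presumed cause. Zinc reactions should therefore be assembled on the slide used for viewing and left unwashed.

Prepare 10 µM vimentin in 5 mM PIPES, pH 7.0, containing 0.1 mM DTT. On the slide, mix 5 µL with an equal volume of ZnCl₂ at twice the desired concentration. Apply a coverslip, prevent evaporation, and examine by differential interference contrast after about 15 minutes at room temperature. Controls omit the protein or the salt. Evidence is strongest for hamster vimentin at 2.5 mM zinc, so each preparation should be titrated.

Fluorescence from incorporated FITC-vimentin confirms that the fibres contain protein. Disorganization by the chelator TPEN, used at 1 mM for 30 minutes against 500 µM zinc, argues against irreversible aggregation.

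These images do not reveal filament packing, and the glass or mixing may affect bundle shape. Nor do bundles formed at such high zinc concentrations necessarily occur in cells.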